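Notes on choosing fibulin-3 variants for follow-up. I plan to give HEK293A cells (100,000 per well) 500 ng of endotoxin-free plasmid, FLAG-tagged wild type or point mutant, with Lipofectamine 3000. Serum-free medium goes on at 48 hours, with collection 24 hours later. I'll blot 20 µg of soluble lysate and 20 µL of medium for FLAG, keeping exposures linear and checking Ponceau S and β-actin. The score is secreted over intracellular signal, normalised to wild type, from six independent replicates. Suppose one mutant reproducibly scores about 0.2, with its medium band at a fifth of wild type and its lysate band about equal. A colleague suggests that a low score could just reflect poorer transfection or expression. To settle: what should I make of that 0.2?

The 0.2 indicates a secretion defect. For a given amount of soluble protein in the cells, this mutant accumulates in the medium at about a fifth of the wild-type level, and it belongs on the follow-up list.

Poorer transfection or expression doesn't fit the bands. If a fifth as many cells took up plasmid, or each made a fifth as much protein, the lysate and medium signals would fall together and the score would stay near 1. Dividing by the intracellular signal is what cancels that variation. Here the lysate band is about equal to wild type, so the cells hold a comparable supply and release much less of it.

For expression alone to produce this pattern, wild-type protein would have to leave far less efficiently when less was made, while its intracellular level stayed unchanged. That is implausible, and lightening the load on the ER should, if anything, help folding and export. Chance differences in transfection also wouldn't single out the same construct across six independent replicates. Linear exposures and the loading checks make the band comparison meaningful, and a fivefold difference is well beyond ordinary loading error.

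The lysate band needn't rise to match what is missing from the medium. The medium collects 24 hours of output, whereas the lysate is a snapshot, and retained protein can be degraded or move into the insoluble fraction. Which of those happens is a question for the follow-up work on mechanism.

I'll calculate the mutant's ratio relative to wild type within each replicate, then report the geometric mean and confidence interval of the six values, with both bands shown. The entry will read: "Secretion propensity is reduced by about 80% relative to wild type, with comparable soluble intracellular levels." This mutant goes forward.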